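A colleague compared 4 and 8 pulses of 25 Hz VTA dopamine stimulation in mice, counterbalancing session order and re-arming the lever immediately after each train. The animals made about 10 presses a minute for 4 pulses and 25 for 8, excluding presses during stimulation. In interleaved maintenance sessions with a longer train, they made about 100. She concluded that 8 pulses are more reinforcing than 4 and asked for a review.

Both test rates lie far below the 100 presses a minute these mice can manage. Immediate re-arming hides differences when trains drive animals near their top pressing speed, and that is when a lockout of about 1 s is worth piloting. Here there is ample headroom and the trains already separate, so she should keep her schedule and report the ordinary paired comparison. Her reading is sound. Since schedule effects vary between labs, she should confirm the headroom in each mouse's record and look again if she changes light power.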